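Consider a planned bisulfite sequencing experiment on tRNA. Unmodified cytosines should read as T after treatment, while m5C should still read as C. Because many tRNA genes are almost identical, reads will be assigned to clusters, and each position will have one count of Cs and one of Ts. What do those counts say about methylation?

Start with the molecules behind the counts. A share f of transcripts encodes C at the position, and a fraction m of these resists conversion, contributing f·m. The others encode U and read as C at a rate e, contributing (1−f)·e. Ignoring other miscalls,

C/(C+T) ≈ f·m + (1−f)·e.

When f = 1, retention estimates m. Otherwise, dividing by f gives m + (1−f)·e/f, so the error grows as C members become scarcer.

You cannot assume that e is zero. Zebrafish TGIRT libraries show misincorporation around position 20 without any bisulfite, probably from a modified uridine. Nor can you borrow e, since misincorporation varies between samples.

One count cannot fix two unknowns, so list the base each expressed member encodes. At mixed positions, try separating reads by differences elsewhere that survive conversion, excluding all C/T differences. Count Cs per group in libraries made from the same RNA with and without bisulfite. Divide by f only if U members read almost entirely as T. If you cannot establish who supplies the Cs, report unresolved retention, with no m5C call and no correction.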